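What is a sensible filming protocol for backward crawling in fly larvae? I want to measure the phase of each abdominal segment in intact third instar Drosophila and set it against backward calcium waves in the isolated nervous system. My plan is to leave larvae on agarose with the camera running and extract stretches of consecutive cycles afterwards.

Tie a single filament of dental floss around the thorax before you start filming. This brings on runs of backward waves, reportedly 3–10 at a time. Without it, backward crawling will fill under a hundredth of your footage, mostly as one or two waves, which leaves little rhythm to analyse.

1. As a first setting, pull the loop until it dents the body without cutting. It stays on during recording.
2. Transfer the larva to a dish coated with 0.8% agarose, turn the dish over and give it 30 s to settle.
3. Record the denticle bands for 1–2 min at 30 frames per second.
4. Mark bands A1–A8 manually. The gaps between neighbours show the contractions of A1–A7, with no readout of the thorax.
5. Compute multitaper coherence between each segment and A7, and read the phase at the dominant frequency. Time delay equals phase, in cycles, multiplied by period.

The proportion of larvae that will respond is not well known, so begin with about ten of your own genotype. Give each 2 min on camera before the tie, with it and after its removal. Go ahead if tying yields bouts of at least three waves and ordinary crawling resumes, and state what fraction responded. If it does not, adjust the loop's tightness and position on new larvae, and after that try touching the head repeatedly.

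Expect a lag of roughly a tenth of a cycle per segment. Abdominal phases in tied larvae are not detectably different from those in the isolated nervous system, but a cycle takes about 2 s in the animal and 6 s in isolation. Delays in seconds would therefore differ about threefold even with matching coordination. Call your behaviour induced backward crawling, and make the comparison in fractions of a cycle.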